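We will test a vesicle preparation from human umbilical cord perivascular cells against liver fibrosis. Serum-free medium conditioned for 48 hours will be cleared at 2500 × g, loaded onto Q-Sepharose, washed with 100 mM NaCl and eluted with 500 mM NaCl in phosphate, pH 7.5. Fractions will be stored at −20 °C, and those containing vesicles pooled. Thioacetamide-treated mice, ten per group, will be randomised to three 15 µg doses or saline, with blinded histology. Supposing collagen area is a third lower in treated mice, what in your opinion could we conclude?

You could conclude that this vesicle preparation reduces liver fibrosis in thioacetamide-treated mice, lowering collagen area by about a third at the tested dose, provided the confidence interval excludes no effect.

Randomisation, a saline group and blinded histology make that a fair comparison. As a rough guide, if collagen area varies between mice with a standard deviation of 20 to 25% of the control mean, ten per group would resolve a difference of this size.

I considered whether binding to Q-Sepharose and elution in 500 mM NaCl might damage the vesicles or select a subset. These are mild conditions, with nearly neutral pH and no detergent or solvent, although the column may well favour more negatively charged particles. That would matter if you were claiming that the product represents everything the cells release. Here the purified material is itself the treatment, so any alteration is already part of what the mice received. Lost activity would shrink the benefit and could not explain its appearance. The result would support antifibrotic activity of the preparation as you made it.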